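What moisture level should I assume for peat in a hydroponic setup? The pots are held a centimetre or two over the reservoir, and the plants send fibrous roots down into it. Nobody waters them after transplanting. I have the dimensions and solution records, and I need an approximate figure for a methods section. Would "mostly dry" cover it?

It could be wrong by 40 percentage points or more. Wet roots cling together into wicks, and three can suffice to keep peat above 70% water by volume. The same pot might have been under 30% before its roots crossed. Look underneath without disturbing anything, and count pots with wet bundles, separate roots, and no connection. Those percentages are only loosely established, so oven-dry some of each kind, early and after establishment. Report each group's share and its water percentage, which is 100 × grams lost / pot volume in cubic centimetres.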